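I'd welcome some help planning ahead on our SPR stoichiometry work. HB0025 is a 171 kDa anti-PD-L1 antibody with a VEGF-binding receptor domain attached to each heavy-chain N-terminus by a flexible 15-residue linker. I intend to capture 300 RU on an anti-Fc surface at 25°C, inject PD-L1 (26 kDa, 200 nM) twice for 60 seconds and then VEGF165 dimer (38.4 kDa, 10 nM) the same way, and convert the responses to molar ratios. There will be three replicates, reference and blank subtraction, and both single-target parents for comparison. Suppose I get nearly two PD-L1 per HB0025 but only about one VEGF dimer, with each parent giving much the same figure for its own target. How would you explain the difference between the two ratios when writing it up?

The two antigens differ in valency. PD-L1 offers one epitope, so each Fab takes its own copy, whereas a VEGF165 dimer has a receptor-binding site at each end and can occupy both receptor domains. With 300 RU captured, two PD-L1 would give about 91 RU, and one VEGF dimer about 67 RU.

Could the PD-L1 injected first obstruct the neighbouring VEGF site? The domains are close, but obstruction would have to remove half the binding. Your VEGF-binding parent gives the same ratio with no PD-L1 bound, so obstruction is not needed to explain the figure and is unlikely to contribute much.

The dilute VEGF injection also deserves thought, since delivery to the chip or loss to tubing could leave both molecules equally short of saturation. However, 10 nM is far above the picomolar dissociation constants typical of these traps, association is fast, and the surface capacity is small. Two minutes should be roughly sufficient, and a second injection that adds little will confirm it.

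Then there is the surface itself. Anti-Fc capture holds the molecule well away from its binding sites, and any sticking of VEGF's basic heparin-binding domain to the matrix should largely subtract out, with any remainder raising the ratio. Capture does bring molecules near one another, though, so some VEGF could bridge neighbours. Your modest loading and flexible linkers favour binding within one molecule, but both arrangements give the same average ratio.

I would write that HB0025 binds about two PD-L1 molecules, one per Fab, and one VEGF165 dimer, consistent with its two receptor domains engaging opposite ends of that dimer. Both ratios therefore represent essentially full occupancy, at two antigen chains per HB0025. Agreement with the parents indicates that fusion preserves both capacities and that VEGF binds with PD-L1 already loaded. Present the clamp around a single dimer as the likely model, since SPR measures the ratio rather than the architecture.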